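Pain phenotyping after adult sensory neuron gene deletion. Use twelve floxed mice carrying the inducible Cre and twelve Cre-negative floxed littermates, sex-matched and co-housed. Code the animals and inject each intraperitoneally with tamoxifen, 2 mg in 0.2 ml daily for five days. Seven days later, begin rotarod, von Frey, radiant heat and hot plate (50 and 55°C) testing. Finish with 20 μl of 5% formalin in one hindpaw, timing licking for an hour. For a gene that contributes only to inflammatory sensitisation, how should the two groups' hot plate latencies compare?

Let's follow the signal from plate to stopwatch. Heat enters the paw, activates nociceptors and travels through the spinal cord to the brain, ending as a lick or jump. In uninflamed skin, a gene used only for inflammatory sensitisation contributes nothing along that route.

Could tamoxifen alter the sensation or the movement? Some may linger after seven days, but both groups receive the same dose, so any shift is shared. We would need a substantial interaction with genotype to create a difference, and we have little reason to expect one. The rotarod also checks for gross motor effects.

Could we have sensitised the paws beforehand, bringing the gene into play? Injection irritation is abdominal and has had a week to subside. Von Frey and brief heat tests, with normal cut-offs and rests, should cause little inflammation. Formalin does sensitise, but comes after the latencies are recorded.

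We therefore expect essentially the same hot plate latencies in both groups at each temperature, with both responding sooner at 55°C than at 50°C. Any effect of the deletion should appear instead as reduced licking in the second phase of the formalin test.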